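A system that provides its own version of a treatment leaves the experimenter with no untreated control. This can happen even in software. Asked to model a signalling receptor alone, AlphaFold 3 may tuck the receptor's floppy tail into the cavity meant for a partner protein, probably propping it open. Adding the real partner would then seem to accomplish little. To find out, modellers cut the tail from the input and predict again. An addition is best judged with its substitute gone.

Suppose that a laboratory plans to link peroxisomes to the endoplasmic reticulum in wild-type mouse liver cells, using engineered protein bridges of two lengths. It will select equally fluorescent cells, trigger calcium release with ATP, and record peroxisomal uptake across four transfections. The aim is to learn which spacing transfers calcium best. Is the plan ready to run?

Like the receptor, these cells bring their own substitute, a natural bridge called ACBD5. Its contacts could shrink the apparent difference between the designs, making length look irrelevant. Limited evidence from human HeLa cells supports the worry: bridges that both boost uptake normally can differ in restoring it when ACBD5 is scarce. Liver cells need their own check.

Unlike a tail deleted from a file, a silenced protein can linger. The laboratory should therefore verify ACBD5 depletion by immunoblot, and test both bridges and a non-bridging control in depleted and intact cells.

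It also faces a complication that the analogy cannot reveal. Changing a bridge's linker can change its delivery to peroxisomes and their location, so equal fluorescence does not isolate spacing. Cells should be matched on the signal at their peroxisomes and on those organelles' distance from the nucleus.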